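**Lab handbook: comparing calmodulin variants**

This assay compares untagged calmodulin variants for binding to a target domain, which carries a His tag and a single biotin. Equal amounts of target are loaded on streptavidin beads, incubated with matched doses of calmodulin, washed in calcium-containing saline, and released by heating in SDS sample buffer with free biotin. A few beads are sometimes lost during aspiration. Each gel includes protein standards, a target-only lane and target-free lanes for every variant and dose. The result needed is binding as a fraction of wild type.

1. Divide background-corrected calmodulin by the target recovered in the same lane. Using pmol from each protein's standards, calculate (calmodulin with target − calmodulin without target) / recovered target. Lost beads carry away both proteins together, so this corrects for uneven aspiration. Such division can mislead when a His tag holds the target on metal-affinity resin through stringent imidazole washes, since a bound partner may then improve retention. Here the target is anchored by biotin and streptavidin, which withstand these washes with or without calmodulin. The His tag plays no part in capture, so ordinary normalization is appropriate.

2. Divide each variant's value by the wild-type value at the same dose. Matching matters because occupancy depends on concentration.

3. Heat all samples identically and glance at the target-only lane as routine quality control. Target bands should differ from it only through handling scatter.

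4. Repeat the assay independently and report the mean and spread. Describe the result as relative binding, because some complex can dissociate during washing and the assay does not measure an equilibrium affinity.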